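What does rechecking a marker actually prove? In my reading, cells sorted from whole zebrafish larvae with the macrophage reporter mpeg1.1:GFP include several other cell types that express the same gene. Measuring GFP again makes the sample look pure, while their transcripts are assigned to macrophages.

The Legiolert water test has a similar weakness. It treats brown or cloudy wells as Legionella pneumophila, although other bacteria can cause both. Resampling a colonised outlet merely repeats the inflated count. In each case, the reassuring check is incapable of revealing what else was selected.

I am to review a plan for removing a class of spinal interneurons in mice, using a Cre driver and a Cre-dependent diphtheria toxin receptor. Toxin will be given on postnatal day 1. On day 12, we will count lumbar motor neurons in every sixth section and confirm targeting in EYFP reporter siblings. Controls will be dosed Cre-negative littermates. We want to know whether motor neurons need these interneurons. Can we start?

Our confirmation covers a single stage, and it isn't the stage at which we select cells to die. Anything sharing the marker only earlier would go unseen. The driver is our sorting gate or culture well, and young motor neurons could be the unintended positives. If so, we would overstate their dependence on interneurons. Cre-negative controls wouldn't expose that. Nor could I identify the extras afterwards, as with a tube or tray, because they would have been cleared.

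I have no evidence against this particular line, but a negative endpoint reporter cannot guarantee escape, even though recombination is permanent. In cortex, Slc6a4-Cre (208Ito) marks layer 6 weakly at birth and not on day 7, and newborn dosing removes roughly half its Tbr1-positive neurons, probably directly. That death peaks five to six days later and quickly fades.

Before we start, I will ask for a day 1 reporter map with a motor neuron co-stain, plus daily staining for dying cells and microglia through day 12. Even faint motor neuron label would mean reproducing the lesion without this driver.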